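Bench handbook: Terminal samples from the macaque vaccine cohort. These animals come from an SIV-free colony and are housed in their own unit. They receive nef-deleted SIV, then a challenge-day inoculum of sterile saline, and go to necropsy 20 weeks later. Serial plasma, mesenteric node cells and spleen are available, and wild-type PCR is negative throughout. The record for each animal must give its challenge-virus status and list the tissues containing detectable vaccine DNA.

Negative PCR months after exposure to wild-type virus can conceal an infection that was brought under control. In that setting, Nef-specific T cells and wild-type Nef staining help to reveal it. This cohort received saline, so there was no challenge virus to control, and ordinary PCR reporting is appropriate.

1. Match sample identifiers to the inoculation records, because the interpretation depends on each animal's history.
2. Check positive controls, blanks and a host reference gene, so that failed reactions and contamination are recognised.
3. Run vaccine-specific PCR on each tissue and express copies per million cells, which allows samples with different yields to be compared.
4. List positive tissues and give the detection limit for the others, since a negative result applies only to the material tested.
5. Enter the status as "not exposed, wild-type virus not detected". No additional assay is needed to support that entry.
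6. Leave these animals out of protection calculations, because their resistance was never tested. Bank spare cells and spleen as vaccine-only controls for other work.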